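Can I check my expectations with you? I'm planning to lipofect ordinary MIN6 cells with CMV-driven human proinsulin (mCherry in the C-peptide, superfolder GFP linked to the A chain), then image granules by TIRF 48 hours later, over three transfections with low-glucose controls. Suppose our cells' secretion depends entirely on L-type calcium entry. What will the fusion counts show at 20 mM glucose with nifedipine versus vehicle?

TIRF reports fluorescent granules within roughly 100–200 nm of the coverslip. Fusion typically produces an abrupt green brightening as the acidic lumen neutralizes, followed by spreading or loss of cargo. Glucose closes ATP-sensitive potassium channels and depolarizes the cell, opening calcium channels. Under the stated assumption, nifedipine removes the calcium entry that triggers fusion, while leaving granules present at the membrane.

Granules approaching or leaving the evanescent field could imitate events, and bleaching could imitate cargo loss. If no fusion occurred, these would still produce moving or gradually fading spots, but rarely a sudden flash with outward spreading. Scoring that signature should keep false counts small. Constitutive release of overexpressed reporter may add some background, which the low-glucose controls will measure.

The two bulky tags could disturb insulin packing or retain some reporter in the endoplasmic reticulum. To change the answer, however, they would have to eliminate usable labelled granules or divert most of the signal into calcium-independent carriers. MIN6 cells continue making native insulin, and tagged cargo generally enters regulated granules alongside it. Altered packing may affect how quickly cargo disperses, but does not replace the calcium-dependent fusion machinery, and the same reporter is present in both groups.

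Nifedipine is also light-sensitive, but it absorbs mainly in the ultraviolet and violet. Excitation at 488 and 561 nm in a thin evanescent layer is unlikely to deplete the bath, provided solutions are protected from room light.

With vehicle, 20 mM glucose should raise fusion counts clearly above the low-glucose rate. With a fully blocking concentration of nifedipine, counts should remain at or near that baseline, with docked granules still visible and only occasional residual events.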